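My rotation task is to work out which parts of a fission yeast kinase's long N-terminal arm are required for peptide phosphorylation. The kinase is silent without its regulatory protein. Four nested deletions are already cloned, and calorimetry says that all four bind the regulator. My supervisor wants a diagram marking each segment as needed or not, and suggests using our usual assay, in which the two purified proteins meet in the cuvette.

What would justify writing "needed"? Silence in the cuvette wouldn't. If the regulator also keeps newly made kinase from aggregating, a deletion grown without it might be past saving, yet still give a binding curve. Intact kinase could hide the problem by using its arm to recruit regulator and recover.

So the deletions themselves have to be co-expressed with regulator. I'll use compatible plasmids, put the tag on the kinase's C-terminus, and include intact and kinase-dead versions. After affinity capture and sizing, I'll check both proteins against gel standards, equalise kinase, and top up regulator to a rate plateau. I also need a regulator-only blank and the usual assay, with and without regulator.

My diagram gets two columns, one per route, each scaled to its own intact kinase. A segment earns "probably needed" only when its deletion fails in both despite forming clean, soluble complex. Rescue by co-expression earns "unnecessary for catalysis, may aid assembly". Precedent is slim, so the columns may simply agree. Neither tells me what living yeast need.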